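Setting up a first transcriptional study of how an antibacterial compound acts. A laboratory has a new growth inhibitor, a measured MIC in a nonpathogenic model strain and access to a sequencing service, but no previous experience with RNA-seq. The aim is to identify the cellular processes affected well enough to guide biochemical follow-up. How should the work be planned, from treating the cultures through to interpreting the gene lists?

Compare a short, partly inhibitory treatment with a panel of antibiotics of known mechanism, because much of any response simply reflects slower growth.

First run growth curves in the actual flasks and medium, testing about 0.25 to 4 times the MIC, and choose a dose that slows growth by 30 to 50%. Match that inhibition with references such as ciprofloxacin, rifampicin, chloramphenicol, ampicillin and a membrane disruptor. Treat three independent cultures at an OD600 near 0.3, sampling at 10 and 30 minutes for a fast grower, with solvent controls at both times.

Harvest into RNAprotect, extract with a column kit and treat with DNase, aiming for a RIN above 8. Practise on spare cultures and spread conditions across extraction batches. Request bacterial rRNA depletion, stranded libraries and about 10 million reads each, making sure the service does not use poly(A) selection.

Use Bowtie2, featureCounts and DESeq2, and check that replicates cluster by PCA. Start with an adjusted p below 0.05, but run pathway enrichment on all genes ranked by test statistic. Ask which reference your compound resembles and which early changes are unique to it. Habitually variable stress genes can bury small metabolic shifts. If they dominate and your species has hundreds of diverse public samples (see iModulonDB), also try ranking by fold change with each gene's usual variability regressed out, treating new hits as leads.

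Test the best two or three hypotheses by precursor incorporation, metabolite rescue or enzyme assays. If nothing matches, sequence resistant mutants, which may reveal the target directly.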